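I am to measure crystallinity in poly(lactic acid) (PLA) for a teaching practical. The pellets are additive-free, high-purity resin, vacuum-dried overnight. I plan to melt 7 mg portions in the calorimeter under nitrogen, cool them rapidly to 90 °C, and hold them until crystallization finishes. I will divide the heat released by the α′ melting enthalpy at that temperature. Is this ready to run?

Hydrolysis in the melt is the obvious worry, but the drying takes care of that.

I am also inferring a structure from a temperature, which goes wrong when the sample differs from the material behind the rule. Polyethylene glycol can make PLA crystallize as α below 100 °C, with a little α′ arriving on reheating to give a misleading exotherm. There, each step needs its own assignment to avoid overstating crystallinity by about 30%.

That shift requires something added to the polymer, and these pellets contain nothing else. Neat PLA forms α′ at 90 °C, exactly as the rule says. I will run the plan as written and divide by about 79 J/g.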